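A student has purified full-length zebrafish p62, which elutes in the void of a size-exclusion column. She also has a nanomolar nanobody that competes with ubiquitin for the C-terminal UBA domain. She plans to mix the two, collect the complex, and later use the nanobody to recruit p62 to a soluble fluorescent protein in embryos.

**Where should she look for the complex?**
She should collect everything, especially near a separately run, assembly-defective PB1 mutant. A UBA nanobody can break up p62 oligomers, making them elute much later despite its added mass.

**Doesn't the intact PB1 domain guarantee assembly?**
No, even a distant epitope can affect assembly. The evidence covers only one nanobody, so she must compare runs with and without hers.

**What would disruption mean for her degrader?**
It might clear only densely clustered cargo. Her soluble target calls for a binder that preserves oligomers.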